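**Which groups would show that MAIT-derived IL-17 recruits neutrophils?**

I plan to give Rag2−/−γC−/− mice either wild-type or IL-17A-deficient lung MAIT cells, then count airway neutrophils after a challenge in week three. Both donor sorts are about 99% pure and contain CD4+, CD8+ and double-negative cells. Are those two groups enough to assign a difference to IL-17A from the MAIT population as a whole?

**Best answer**

Treat both groups with a short course of anti-CD4 and anti-CD8, and add a group given antibodies without cells. After transferring 10^5 cells intravenously, inject 0.1 mg of each antibody intraperitoneally on day 2, repeat on day 5 or 6, and give no more. Your challenge date allows the necessary two weeks for the graft to settle.

Otherwise, stray conventional T cells may grow to around one T cell in ten. They share the donor's genotype, so their IL-17A could explain your difference.

You might reject this treatment for fear of testing only double-negative MAIT cells. In fact, coreceptor expression is a poor guide to lasting loss here. The contaminants vanish, yet the expanded graft ends up with much the same MAIT frequency and all three subsets in about their usual balance.

Support for this is limited, so check treated and untreated recipients of each genotype first. Record tetramer-negative cells, subsets and absolute MAIT counts, since unequal engraftment could also change neutrophil recruitment.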